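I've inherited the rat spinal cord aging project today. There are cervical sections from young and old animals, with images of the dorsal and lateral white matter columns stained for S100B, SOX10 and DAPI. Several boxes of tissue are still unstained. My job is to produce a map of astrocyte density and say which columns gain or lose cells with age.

These counts arise only when a cell makes enough S100B to cross a threshold, so my map would blend abundance with expression. In mouse corpus callosum, that marker can miss about a third of lateral astrocytes while catching nearly all GFAP-positive cells at the demyelinating midline. That evidence is narrow and may not transfer to rat cord. I need my own check before choosing the convenient stain.

I'll stain spares with the same panel plus GFAP, at fixed positions in each column and at both ages. Ignoring SOX10-positive cells, I'll take everything with GFAP or S100B as the denominator and calculate the fraction each marker detects. Those fractions will be optimistic, since astrocytes with neither escape me.

I want whichever marker stays high across columns and ages. If that's GFAP, I'll score shells around 3D nuclei, require attached processes, and compare with blinded manual counts at each age. The map will say "marker-positive astrocytes." Aging can itself raise GFAP, so any apparent gain needs confirmation with ALDH1L1, validated in this tissue.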